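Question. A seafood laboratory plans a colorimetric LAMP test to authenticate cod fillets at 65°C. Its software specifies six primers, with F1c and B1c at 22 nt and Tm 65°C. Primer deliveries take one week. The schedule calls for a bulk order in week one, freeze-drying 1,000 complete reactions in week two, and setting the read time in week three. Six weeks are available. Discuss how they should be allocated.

Model answer. The schedule makes permanent a dimension chosen by prediction alone, and the prediction treats folding within a strand as binding between strands. Linked sequences meet at a high effective concentration, so they probably stay paired with fewer bases than predicted. Dispensable bases may meanwhile favour misfolding and primer interactions.

F1c and B1c are the linked sequences here. If their length delays true amplification or brings false amplification forward, week three could reveal no comfortable read time. Substituted fish might then pass as cod, or the whole batch be discarded.

Stem length should therefore be settled before bulk purchase. LAMP at 65°C is frequently faster or cleaner with both stems reduced to 12-17 nt. Whether this holds in a colorimetric mix, and at which length, must be measured.

In week one, order small amounts of four inner-primer pairs, with both stems trimmed from the 5′ end to about 17, 15-16, 14 and 12 nt (Tm near 57, 52, 47 and 40°C). In week two, follow replicate positives and blanks for 90 minutes, keeping the other primers constant, and choose the earliest-turning pair among the cleanest. In week three, challenge it with about 20 negatives and a dilution series in fillet extract. Reserve the last three weeks for buying, drying and timing that confirmed pair.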